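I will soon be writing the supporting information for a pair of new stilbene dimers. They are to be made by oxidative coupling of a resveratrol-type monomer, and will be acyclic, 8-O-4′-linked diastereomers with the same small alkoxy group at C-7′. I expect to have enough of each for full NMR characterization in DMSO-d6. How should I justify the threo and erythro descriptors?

The standard justification cites a larger H-7′/H-8′ coupling for threo, but in DMSO-d6 both members of such a pair fall around 6–7 Hz. Even the small differences are inconsistent, with threo slightly higher for methyl and ethyl ethers and erythro slightly higher for isopropyl ethers.

Build your argument on carbon spectra of the two compounds, run in DMSO-d6 under one set of conditions with one referencing procedure. Pick out C-7′ and C-8′ through HSQC and HMBC, and tabulate the differences between isomers, which should be near 0.5 and 1 ppm respectively. Designate the compound with both signals downfield as threo, citing precedent for that direction.

Then compare the H-8′ doublets in acetone-d6, and let the outcome set your wording. If the proposed threo isomer has the clearly larger splitting, report the assignment with both lines of evidence. If the splittings match, as they may for ethers, report it as a tentative assignment from carbon shifts. If the order is reversed, disclose the conflict and obtain a crystal structure or authentic sample before making the descriptors firm.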